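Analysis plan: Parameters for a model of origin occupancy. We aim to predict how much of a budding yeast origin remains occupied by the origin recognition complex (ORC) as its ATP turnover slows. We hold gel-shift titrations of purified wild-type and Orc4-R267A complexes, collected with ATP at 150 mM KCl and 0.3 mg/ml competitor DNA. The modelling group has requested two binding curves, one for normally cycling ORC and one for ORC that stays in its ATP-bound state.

The ATP-bound curve will come from a new titration of wild-type ORC with ATPγS. Orc4-R267A cannot supply it. Although that mutant footprints normally under mild conditions, in our buffer it is expected to miss the roughly sevenfold boost that ATP gives wild type. ATPγS preserves wild-type binding, so the mutant curve would make the model predict a false collapse in occupancy as turnover slows.

We will run both complexes with ATP, with ATPγS and in nucleotide-free mixtures pretreated with apyrase. Occupancy will be the single-ORC signal divided by the sum of that signal and free probe. These fractions will feed the model, while comparisons between gels will use values scaled to each gel's wild-type ATP lane. A plus-ATP to minus-ATP ratio close to one at subsaturating protein will identify lost stimulation.

The mutant's defect is documented at only one origin, so these controls will also test it at ours. We will check ATPγS turnover over the longest incubation. Any dissociation rates needed for the model will be measured separately, because equal occupancy does not imply equal lifetimes.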